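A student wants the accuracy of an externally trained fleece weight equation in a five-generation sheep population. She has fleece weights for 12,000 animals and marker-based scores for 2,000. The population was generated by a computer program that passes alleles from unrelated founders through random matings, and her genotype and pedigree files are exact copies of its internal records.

Write the score as s = Zb + Eb, where Z holds true genotypes, E genotype errors and b marker effects. Mendelian inheritance makes the covariance of Zb proportional to the true pedigree relationship matrix. A residual therefore needs estimating when genotypes are miscalled or misimputed, or parents are misrecorded.

Here the files are exact, so E = 0 and the pedigree is true. Fit bivariate REML with the score's residual variance fixed near zero and no residual covariance. Accuracy is cov(a,g)/√[var(a) × var(g)], with a and g the additive effects for fleece weight and score.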